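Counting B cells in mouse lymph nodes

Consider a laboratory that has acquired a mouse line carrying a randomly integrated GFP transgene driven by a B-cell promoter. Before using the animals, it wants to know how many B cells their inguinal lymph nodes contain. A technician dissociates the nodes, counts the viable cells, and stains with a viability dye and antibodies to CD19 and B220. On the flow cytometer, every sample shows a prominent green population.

Define the population by its surface markers. From all live singlets, select CD19-positive B220-positive cells, and multiply their fraction by the viable cells recovered. Examine GFP last, within that gate.

Selecting green cells first assumes that the transgene is active in every B cell, yet reporters can be silent in cells that make the corresponding protein normally. In CSF1R-eGFP chickens, that shortcut loses around a fifth of splenic conventional dendritic cells. The loss in this mouse line could be larger or negligible, so measure the GFP-negative share in each animal and include it in the total.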